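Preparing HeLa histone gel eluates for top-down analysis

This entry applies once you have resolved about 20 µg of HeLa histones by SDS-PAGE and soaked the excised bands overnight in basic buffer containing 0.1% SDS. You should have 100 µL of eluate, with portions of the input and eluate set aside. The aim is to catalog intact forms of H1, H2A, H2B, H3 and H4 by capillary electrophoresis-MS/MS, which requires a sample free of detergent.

Histones in basic SDS buffer do not come through acetone precipitation faithfully. H1 can become undetectable, and satellites spaced by +98 Da can pose as proteoforms, probably because base converts acetone into reactive condensation products. Chilling or shortening the incubation does not reliably prevent this, so we precipitate with trichloroacetic acid (TCA).

1. Add 33 µL of 100% (w/v) TCA dropwise to the eluate and invert. This is the decisive step, since about 25% TCA brings down linker and core histones in a pellet that will redissolve.
2. Keep the tube on ice for 30 minutes to let the precipitate form. Spin at 10,000 × g for 10 minutes at 4 °C and draw off the liquid carefully.
3. Wash twice with 500 µL of ice-cold acetone to clear residual detergent and acid, spinning each time at 16,000 × g for 5 minutes at 4 °C. Brief contact should be less risky now that the pellet is acidic.
4. Air-dry for 20 minutes at room temperature, dissolve in 100 µL of LC-MS water, and dry in a vacuum concentrator. This removes acetone before the protein meets base again.
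5. Redissolve in 50 mM ammonium acetate, pH 9, matching the volume to the protein amount. Allow for losing up to about half of the gel load.
6. Process a five-histone standard alongside, and compare its input, eluate and final sample band by band on a gel. This separates extraction losses from cleanup losses. Watch H4, because TCA favors H1, and correct ratios between families for recovery.
7. Compare spectra of processed and untouched standard to confirm that H1 remains and no +98 Da series has appeared. The method rests on limited, mostly qualitative evidence, so recheck recovery with much smaller loads or more SDS.

Do not substitute gel filtration or methanol/chloroform/water precipitation, as either can lose much of certain histones.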